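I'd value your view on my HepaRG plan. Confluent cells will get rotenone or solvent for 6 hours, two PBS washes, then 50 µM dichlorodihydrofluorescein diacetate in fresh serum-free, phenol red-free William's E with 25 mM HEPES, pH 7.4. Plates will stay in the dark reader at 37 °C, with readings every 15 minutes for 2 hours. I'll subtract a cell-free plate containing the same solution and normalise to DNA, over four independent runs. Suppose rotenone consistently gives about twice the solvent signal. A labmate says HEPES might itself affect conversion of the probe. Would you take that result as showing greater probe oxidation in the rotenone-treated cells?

The HEPES is at the same 25 mM in the rotenone wells, solvent wells and blank. Buffer and medium can promote some probe conversion without cells, so your labmate's thought is reasonable, but your cell-free plate measures that background. HEPES also generates peroxide under light, though brief readings in a dark reader give it little opportunity. Could it create a twofold difference? It would have to act much more strongly in the treated wells, yet the treatment medium has been washed away and both groups get the same fresh solution. So yes, a consistent doubling per unit DNA across four runs shows greater probe oxidation in the rotenone-treated cells.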